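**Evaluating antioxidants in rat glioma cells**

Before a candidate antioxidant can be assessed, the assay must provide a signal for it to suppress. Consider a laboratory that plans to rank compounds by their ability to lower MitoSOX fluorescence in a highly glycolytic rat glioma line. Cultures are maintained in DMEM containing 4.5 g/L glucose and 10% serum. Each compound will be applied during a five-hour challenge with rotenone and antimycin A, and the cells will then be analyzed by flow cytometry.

The detail that matters is that glycolytic cells will have plentiful glucose throughout the challenge. Under these conditions, hours of respiratory inhibition may scarcely increase fluorescence, leaving an antioxidant nothing to suppress. Stronger dosing is unlikely to help. Glucose is thought to protect the cells by furnishing ATP and NADPH, although that mechanism is not established. The remedy is to apply the inhibitors during glucose withdrawal, which can yield a large response that neither stress produces separately.

Results differ from one laboratory to another, and the effect should be verified in the glioma line before any compounds are ranked.

1. Expand the cultures in their maintenance medium.
2. Prepare challenge medium from glucose-free DMEM with standard glutamine and cystine. Use dialyzed serum to limit residual glucose.
3. Add rotenone to 0.5 µM and antimycin A to 100 µM. As the latter is high, also evaluate 1–10 µM and retain the least that is effective.
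4. Wash the monolayers twice with warm PBS and incubate them in challenge medium for 4–6 hours. On the first occasion, include a vehicle control and duplicate both conditions with glucose present.
5. Label for 30 minutes with 5 µM MitoSOX in buffer lacking glucose. Lower the probe concentration if labeling is not confined to mitochondria.
6. Wash and acquire without delay, using a compatible viability dye to exclude dead cells.
7. Select the shortest exposure that gives a clear increase in the live-cell median, and use it for the compound series.

Survival must be interpreted separately from fluorescence. Lines that express much of the cystine transporter SLC7A11 may undergo disulfidptosis within 4–6 hours of losing glucose and can require a briefer challenge. Overexpression of mitochondrial superoxide dismutase (SOD2) provides a specificity control, since it should largely abolish the induced fluorescence, but it should not be expected to prevent death from starvation.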